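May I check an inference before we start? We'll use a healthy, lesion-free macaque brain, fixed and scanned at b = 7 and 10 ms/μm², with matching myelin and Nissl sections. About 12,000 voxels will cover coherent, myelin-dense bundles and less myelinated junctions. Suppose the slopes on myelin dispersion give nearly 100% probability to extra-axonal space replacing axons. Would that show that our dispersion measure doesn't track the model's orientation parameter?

Many people would first suspect tissue damage on seeing apparent axon loss, but your brain has no lesions.

I would look instead at what else changes along your predictor. When another trait both accompanies it and affects the outcome, the bias is systematic, and plentiful data only make the wrong answer more convincing. Evolutionary biologists face this when slowly changing proteins cluster with strong support, probably through retained ancestral residues. The support alone cannot tell kinship from a shared pace of change.

Your junctions have less myelin as well as more dispersion. Their lower density will enter the slope, and you could reject a correspondence that is really there.

So no, it wouldn't show that. Your supposed result is just what I'd expect even if the measure works. Dispersing axons and replacing them have similar effects on anisotropy, and are distinguished mainly by a small shift in the spherical mean. Density provides the shift, so the replacement wins.

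Build a single regression containing an intercept and centred density and dispersion from both stains. Multiply the myelin dispersion slopes by that metric's 0.1th to 99.9th percentile range, bootstrap voxels, and score again. Orientation dispersion should now lead, though the evidence for this reversal is limited. Before accepting it, plot the measured and predicted patterns and make sure that both spherical means stay essentially level.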